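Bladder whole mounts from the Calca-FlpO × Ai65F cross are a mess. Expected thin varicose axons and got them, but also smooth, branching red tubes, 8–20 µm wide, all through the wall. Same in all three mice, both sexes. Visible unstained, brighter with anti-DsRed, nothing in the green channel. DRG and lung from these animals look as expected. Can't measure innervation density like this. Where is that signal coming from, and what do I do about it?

My best bet is small blood vessels expressing tdTomato from Ai65F itself. The size and branching fit, and the reporter has its own promoter and can be active without Flp in vessels of the bladder, gut and trachea. That makes real tdTomato, which would explain the anti-DsRed boost, empty green channel and consistency between mice. Normal DRG and lung argue against germline recombination, but do not exclude leak in the bladder.

To check, image bladders from Ai65F-only mice, matching reporter copy number, staining and exposure. If they have the same tubes, exclude those as background. If they are clean, consider current or developmental Calca-FlpO expression, since Ai65F stays on permanently after even brief Flp expression.

To identify the tubes, stain pieces of bladder for CD31 in far red and beta III tubulin in green, and examine single confocal planes. Red coinciding with CD31 around a lumen means endothelium, whereas red cells wrapped outside it are pericytes or vascular smooth muscle. Add LYVE1 if the tubes have blind ends, suggesting lymphatics. If they are packed with tubulin-positive fibers, they are nerve bundles, and red cell bodies along them would suggest labeled Schwann cells.

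For the tissue you have, the simplest fix is to measure density with anti-CGRP in far red, remembering that this reports peptide content, which can change with inflammation. You can also exclude vessels with a 3D CD31 mask and trace the remaining red axons. Mask before projecting, and expect to lose some perivascular fibers. Peeling the mucosa from the detrusor and mounting each flat makes either approach easier, and lets you report axon length per area for each layer.

If you need a genetic label, bypass both Ai65F and development by giving adult Calca-FlpO mice a Flp-dependent AAV reporter. Intravenous PHP.S at around 1e12 vg per mouse is a reasonable start, with four weeks for axons to fill. Use GFP if they also carry Ai65F. Labeling will be incomplete, so check efficiency in the L6 and S1 ganglia. For more consistent coverage across a large study, cross to Nav1.8-Cre and the dual reporter Ai65, which requires both recombinases and should leave the vessels dark. Confirm that in littermates lacking Flp.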